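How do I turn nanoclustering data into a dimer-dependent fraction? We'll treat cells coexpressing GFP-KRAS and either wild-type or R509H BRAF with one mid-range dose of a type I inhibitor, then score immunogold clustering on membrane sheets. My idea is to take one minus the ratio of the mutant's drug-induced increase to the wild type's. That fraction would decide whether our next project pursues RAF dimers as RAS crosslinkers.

Your formula would count any loss of bound drug as dimer dependence. On purified BRAF kinase domain, R509H costs representative type I inhibitors some four- to sevenfold in affinity. The size of that effect in cells isn't known, but a mid-range dose is where it could matter a great deal.

Before booking the microscope, compare your compound on both kinase domains by TR-FRET tracer displacement. Keep protein well below the IC50 and depletion low, measure the tracer Kd for each domain, and convert with Ki = IC50 / (1 + [tracer]/Kd).

Then replace the single dose with a series, and measure clustering and dimerization across it for both variants. BRET between membrane-targeted kinase domains, after two hours of drug at 37 °C, reports the dimers.

Should binding be weaker, try doses shown to saturate both proteins in cells before changing compound or mutant. Check any replacement too, since type II inhibitors can bind R509H normally and still dimerize it.

Build the project on a dimer requirement if induced clustering disappears with drug binding intact and induced dimers absent.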